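Aerial fish surveys are supposed to turn sightings into abundance. But spotters may log nearby schools separately while lumping distant ones together. Sightings then dwindle with distance although no extra fish are missed, and correcting for the apparent losses inflates the estimate.

Microscopists meet similar trouble when counting glowing spots to follow a protein gathering on damaged mitochondria. Some cells pile it into one or two masses, which a drug can shrink without changing the count. In both trades, a tally of one conceals how much is inside.

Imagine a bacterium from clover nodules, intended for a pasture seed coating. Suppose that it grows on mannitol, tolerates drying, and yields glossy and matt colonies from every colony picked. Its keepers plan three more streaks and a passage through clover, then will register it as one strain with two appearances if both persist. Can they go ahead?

They too are counting objects, and anything bundled within an object goes uncounted. Like a distant sighting or a bright spot, a colony could hide several contributors. Their one strain might be two.

Soybean bacteria can remain paired through streaking, probably by clumping, and even share a nodule, so persistence is no evidence of one organism with two forms. Clover deserves the check, though the remedy rests on few soybean cases. Here, remeasuring won't suffice, because the product needs separate living lines. Vortex one colony at top speed for five minutes with the detergent sodium deoxycholate, at a dose both types survive. Spread dilutions, allow at least a week, and see whether each type breeds true and differs genetically before registering anything.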